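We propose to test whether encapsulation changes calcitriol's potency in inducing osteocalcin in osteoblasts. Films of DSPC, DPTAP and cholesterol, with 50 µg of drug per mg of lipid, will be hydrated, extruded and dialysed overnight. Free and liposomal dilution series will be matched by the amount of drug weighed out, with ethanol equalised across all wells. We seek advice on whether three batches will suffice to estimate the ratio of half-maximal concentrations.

Review: Solvent effects are the customary objection to a free-drug comparison, but equal ethanol throughout answers it.

My concern is that only one arm passes through purification, while both are labelled by starting quantity. Material lost from that arm will be scored as weaker activity. Because such an error always runs the same way, replication merely tightens the interval around a wrong value.

The purified arm here is the liposomal one, and the loss is severe. Cholesterol-containing DSPC vesicles retain roughly 2% of their calcitriol, probably because the closely packed saturated chains shut it out. Even if encapsulation left potency untouched, the authors would report a fall of about fiftyfold. Content can also vary between such batches by as much as its mean, which would pass for biological scatter.

The number of batches should be settled after the formulation. Unless rigidity is essential, replace DSPC with DOPC, which retains about 60%. Exchanging DPTAP for an anionic lipid will not help, and size and zeta potential look much the same at either loading. For each batch, reserve aliquots before extrusion and after dialysis, quantify calcitriol and lipid by reversed-phase chromatography, and correct recoveries for volume changes. Begin with three batches, each with lipid-matched empty controls, fit every curve against measured calcitriol, and use the spread of those fits to decide whether more are needed.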